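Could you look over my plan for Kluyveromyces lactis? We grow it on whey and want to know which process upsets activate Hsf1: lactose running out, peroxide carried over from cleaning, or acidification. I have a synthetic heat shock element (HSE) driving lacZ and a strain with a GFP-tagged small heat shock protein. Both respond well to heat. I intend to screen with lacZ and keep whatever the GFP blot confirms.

Run both reporters against every upset, because heat-responsive reporters can miss different stresses. In Saccharomyces, HSE-lacZ can detect peroxide yet barely register glucose starvation, while tagged Hsp26 and Btn2 do the reverse. Your confirmation rule could discard both responses.

Vary dose and time in exponential cultures, and divide each treated signal by its matched mock. Assign each upset whichever reporters respond reproducibly. One is enough for a candidate, which you then test by mutating that promoter's HSEs. Findings differ between labs, so let this pilot establish the pairings in your species.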